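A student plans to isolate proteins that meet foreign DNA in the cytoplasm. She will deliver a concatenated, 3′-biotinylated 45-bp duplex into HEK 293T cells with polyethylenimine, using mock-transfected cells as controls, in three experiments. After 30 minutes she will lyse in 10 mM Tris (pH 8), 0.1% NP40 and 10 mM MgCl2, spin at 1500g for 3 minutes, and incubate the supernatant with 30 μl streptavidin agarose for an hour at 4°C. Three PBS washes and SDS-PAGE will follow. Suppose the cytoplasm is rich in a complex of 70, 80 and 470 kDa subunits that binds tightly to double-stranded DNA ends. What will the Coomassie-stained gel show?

The DNA-transfected lane should show three prominent bands that are absent or much weaker in the mock lane: a pair at about 70 and 80 kDa, and a very large species near the top of the gel, well above the 250 kDa marker. These sizes match Ku70, Ku80 and DNA-PKcs, the subunits of DNA-dependent protein kinase.

Polyethylenimine carries the DNA into the cells, and an abundant complex with high affinity for ends will load rapidly onto any that becomes accessible. Concatenation lengthens the duplex, but linear concatemers still have ends. The mild detergent opens the plasma membrane while leaving nuclei largely intact, and the slow spin removes them along with most competing genomic DNA. Streptavidin then captures the biotinylated DNA, and tightly bound proteins remain through the PBS washes. SDS separates the complex into its subunits, so it appears as three bands.

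Could these proteins be sticking to the beads or the biotin instead? Anything that binds streptavidin agarose, including the cell's own biotinylated carboxylases, is equally available in the mock lysate and would appear in both lanes. It cannot explain bands enriched by transfection. The mock does lack the tag, but biotin is only about 244 Da and is largely buried in streptavidin once captured, leaving little for another protein to hold. The DNA, by contrast, offers exactly the structure this complex binds tightly. Neither alternative is a credible source of the three bands.

She should see the same pattern across the three experiments, over a fainter background shared with the controls, and possibly a streptavidin band near the bottom of both lanes if the beads are boiled. The enriched 70, 80 and 470 kDa bands represent the DNA-bound complex and can be excised for identification by mass spectrometry.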